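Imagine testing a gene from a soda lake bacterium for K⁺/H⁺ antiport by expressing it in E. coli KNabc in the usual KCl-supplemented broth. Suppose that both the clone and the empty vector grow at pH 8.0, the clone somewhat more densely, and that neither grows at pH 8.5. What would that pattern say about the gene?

Calling the gene inactive could throw away a real antiporter. Each strain grows up to some pH limit, and a test gives a clean answer only between the limits of the negative and the positive. With the usual 87 mM KCl, pH 8.0 lies below both, while pH 8.5 can lie above both. A true positive can therefore produce exactly this pattern.

It follows that another condition must change. Without added KCl, negatives fail at pH 8.0 while the known antiporters RDD and UmpAB still rescue.

Prepare 1.0% tryptone and 0.5% yeast extract in 100 mM HEPES–Tris, pH 8.0, without KCl or NaCl supplements. Seed at 1% from unsupplemented pH 7.0 starters at OD600 1.0, and incubate for 24 hours at 37 °C. Include vector, RDD and sodium-only Halomonas alkaliphila NhaD. All should grow at pH 7.0, and RDD alone at 8.0.

Failure would still leave K⁺-only, low-affinity or poorly expressed transport possible. Keep the clone, retest it, and confirm any rescue in everted vesicles using sodium-free KCl.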